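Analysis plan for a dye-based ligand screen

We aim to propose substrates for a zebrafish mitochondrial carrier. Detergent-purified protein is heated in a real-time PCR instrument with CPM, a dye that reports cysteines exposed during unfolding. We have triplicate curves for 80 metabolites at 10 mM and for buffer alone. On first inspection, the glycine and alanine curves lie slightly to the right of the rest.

The usual first step would be to accept whatever significantly exceeds buffer. However, 10 mM glycine or alanine can stabilize carriers nonspecifically by around 0.5–1°C, so even two reproducible, related hits among many negatives do not establish recognition.

We will therefore assay each hit at 10 and 50 mM on the target alongside ADP/ATP, dicarboxylate and oxoglutarate carriers under matched conditions. Shifts will be measured from each protein's own buffer control. Compounds that stabilize the proteins comparably will be labeled probably nonspecific, while those clearly favoring the target will advance to transport assays.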